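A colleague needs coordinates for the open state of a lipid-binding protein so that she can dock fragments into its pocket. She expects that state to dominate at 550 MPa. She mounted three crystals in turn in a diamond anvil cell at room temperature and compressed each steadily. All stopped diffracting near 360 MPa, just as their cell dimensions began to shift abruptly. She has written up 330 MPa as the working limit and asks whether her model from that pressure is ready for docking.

Steady compression can understate a crystal's limit, so this model may still show the closed pocket. Molecules probably switch unevenly at the transition, destroying lattice order. Before docking, hold a fresh crystal near 240 MPa, well below the failure point, for 12–16 hours, even if its spots weaken. Recheck the pressure, climb to 550 MPa, and collect once pressure and cell dimensions settle. Do not count on recovery at the target instead. Evidence for this early wait is narrow, so confirm that diffraction survives and the density shows an open pocket.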